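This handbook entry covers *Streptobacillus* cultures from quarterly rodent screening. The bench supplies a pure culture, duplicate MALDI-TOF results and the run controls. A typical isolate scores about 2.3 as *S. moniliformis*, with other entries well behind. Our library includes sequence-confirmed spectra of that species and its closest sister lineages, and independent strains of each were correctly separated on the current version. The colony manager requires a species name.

Most people would first accept the top match at a score of at least 2.0, and here that is correct.

The rule becomes unsafe when close relatives are missing from a library. A sister species can then pass as the familiar one, even with positive PCRs and low scores for distant relatives. Our library contains the closest relatives and has been shown to distinguish them.

1. Confirm that the run controls passed, because scores depend on sound calibration and preparation.
2. Check that both spots give the same species at 2.0 or above, because disagreement can indicate a poor spot or a mix-up.
3. Report that species without sequencing, because the plausible alternatives have already competed for the match.
4. Record the library version and check it against the validation sheet. Other laboratories have had mixed results with close relatives, so our own validation is what supports the name.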